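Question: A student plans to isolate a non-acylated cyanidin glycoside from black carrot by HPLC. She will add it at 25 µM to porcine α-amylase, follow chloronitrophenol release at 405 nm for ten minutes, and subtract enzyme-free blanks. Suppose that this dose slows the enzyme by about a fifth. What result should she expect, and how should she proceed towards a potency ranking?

Model answer: The rate is inferred from an optical signal measured in the presence of material from a natural source. Such material may alter how strongly the product registers. A blank in which no product forms corrects only for the material's own signal.

Her enzyme will make four-fifths as much chloronitrophenol. If each unit registered a quarter more strongly, for example, the trace would lie on the control's, and she would call an inhibitor inactive.

She may therefore see no slowing, or even a faster rate. Black carrot isolates, acylated or not, can inflate the reading enough to erase inhibition of this size. Enhancement by co-purified compounds is only a proposed cause, and experience varies among laboratories, so she must test her own isolate.

Before ranking, she should check any null by single-injection calorimetry, adding enzyme to about 5 nM to 1 mM substrate at 37 °C, with and without 100 µM isolate. Inhibition gives lower initial power and a longer reaction with similar total heat. She should repeat at 25 µM to exclude a dose effect, and rank by calorimetry if it alone detects inhibition there.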